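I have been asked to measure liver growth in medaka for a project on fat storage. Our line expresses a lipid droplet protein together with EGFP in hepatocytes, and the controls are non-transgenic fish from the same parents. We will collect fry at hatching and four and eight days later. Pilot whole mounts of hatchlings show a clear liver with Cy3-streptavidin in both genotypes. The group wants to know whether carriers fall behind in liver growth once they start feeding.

My first thought is to trace Cy3 in everything. But streptavidin binds the cells' own biotin, and we are deliberately altering those cells. If carriers lose signal with age, I will record shrinkage that never happened. Zebrafish livers overexpressing UHRF1 go dark this way between 5 and 7 days post fertilization while sibling livers keep staining. I don't know whether medaka will, and bright hatchlings cannot settle it. Discarding unstained fry could cost me every older carrier.

So I need EGFP as a second outline, and I will work in this order.

1. I will pilot the zebrafish recipe: 4% paraformaldehyde overnight, dehydration into methanol, a night at 4°C, rehydration, 90 minutes in 3% BSA, and 1:500 Cy3-streptavidin overnight at 4°C.
2. I will skip peroxide bleaching and confirm that EGFP survives, using anti-GFP if it doesn't.
3. I will photograph the same view in both channels at all three ages. Green liver without Cy3, beside well-stained controls from that batch, would point to a biological change.
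4. In hatchling carriers showing both signals, I will outline each liver independently in each channel, leaving out gut and yolk. From d = ln(EGFP area / Cy3 area), I get the ratio exp(mean d). Its confidence interval must stay near one relative to the growth difference we care about, and d must not drift with size.
5. If that holds, I will trace carriers by EGFP and controls by Cy3 at every age. Otherwise I need sections or an independent liver reporter in both genotypes.

This substitution has support from only one zebrafish model, and later agreement is an assumption. EGFP could also miss silenced or dedifferentiated tissue, so I will section a few older fry. My report will give projected area, each group's label, and any staining loss separately. If Cy3 fills every liver at every age, I can simply use it for all of them.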